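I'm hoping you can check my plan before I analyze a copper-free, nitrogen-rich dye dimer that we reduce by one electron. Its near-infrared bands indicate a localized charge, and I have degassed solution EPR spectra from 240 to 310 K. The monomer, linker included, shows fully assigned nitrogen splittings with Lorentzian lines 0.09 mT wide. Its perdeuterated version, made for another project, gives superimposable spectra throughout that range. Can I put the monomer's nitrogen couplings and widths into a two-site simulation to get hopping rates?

Yes, go ahead. That approach runs into trouble when unresolved proton couplings supply much of the monomer's width. Hopping averages them, so a simulation that keeps their broadening fixed comes out too wide and can exaggerate the rate.

Your perdeuterated sample settles the matter. Deuterium couplings are about 6.5 times smaller than the corresponding proton couplings, so any substantial proton contribution would have shrunk visibly. Since the spectra are superimposable, protons contribute nothing significant, and you have no need for ENDOR or extra nuclei.

Take the nitrogen couplings and the width from the monomer at each temperature. Assign them to two equivalent sites, with each site's nitrogens active only while the electron is there. Hold those values constant and optimize the hopping rate against the dimer spectrum. For error bars, move the rate up and down until the root-mean-square deviation rises by 5%. If you later want activation parameters, run a fully delocalized dimer of similar size and leave out any temperatures where slow tumbling broadens it.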